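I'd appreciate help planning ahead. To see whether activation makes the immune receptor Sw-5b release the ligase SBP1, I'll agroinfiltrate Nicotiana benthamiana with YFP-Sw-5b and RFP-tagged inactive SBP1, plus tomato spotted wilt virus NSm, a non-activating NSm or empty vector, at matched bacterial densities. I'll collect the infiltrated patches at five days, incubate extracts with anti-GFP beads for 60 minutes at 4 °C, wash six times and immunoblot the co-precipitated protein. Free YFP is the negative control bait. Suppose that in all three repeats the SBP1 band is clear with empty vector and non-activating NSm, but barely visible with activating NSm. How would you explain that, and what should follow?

Consider what the leaf will look like at harvest. Sw-5b with an activating NSm triggers hypersensitive cell death in N. benthamiana, typically visible within roughly two to three days. By day five, those patches will probably be collapsed or dry, while the empty vector and non-activating patches remain alive. Dead tissue has stopped making protein, has undergone extensive proteolysis and extracts poorly. That is easily enough to erase the band, and it would happen in every repeat. Free YFP would not reveal the problem, since it does not trigger the response.

A related worry is that activating NSm simply lowers the amount of RFP-SBP1 available. An extra construct competing for expression is largely covered by your non-activating control, but loss through cell death is not, and it would remove the YFP-Sw-5b bait too. Input and bait blots would expose that loss, although normalising to faint remnants from dead tissue would not rescue the comparison.

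I would therefore explain the weak band as protein loss from necrotic tissue, which tells you nothing either way about release. Repeat the experiment with harvests before collapse, starting at roughly 20 to 28 hours and choosing the window with a short time course of ion leakage and protein accumulation. If expression is too low that early, let the receptor and SBP1 accumulate first, then switch on an inducible NSm and sample over the next few hours. Blot the inputs for all three proteins, and quantify co-precipitated SBP1 relative to recovered Sw-5b. If that ratio falls only with activating NSm, in living tissue with comparable inputs, you will have good evidence that activation weakens the association.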